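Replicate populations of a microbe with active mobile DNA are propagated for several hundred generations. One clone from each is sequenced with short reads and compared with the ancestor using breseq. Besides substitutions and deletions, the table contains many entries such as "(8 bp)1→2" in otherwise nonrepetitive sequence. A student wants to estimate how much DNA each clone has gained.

**Should each such entry contribute eight bases?**

Probably not. Many insertion sequences duplicate their landing site, and breseq can list that duplication without the element between the copies. Provisionally treat entries matching the organism's target lengths as insertions.

**What should an insertion contribute?**

It adds the element's length plus one target length, usually around a kilobase. The literal reading is roughly a hundredfold too small.

**What would settle the matter?**

Amplify across the site in clone and ancestor. An element typically lengthens the product by 0.5–2 kb, while a simple duplication leaves it almost unchanged.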